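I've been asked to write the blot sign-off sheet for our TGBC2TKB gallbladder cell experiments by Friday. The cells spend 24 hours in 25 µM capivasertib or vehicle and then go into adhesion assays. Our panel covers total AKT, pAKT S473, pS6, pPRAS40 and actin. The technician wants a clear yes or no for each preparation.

My instinct is to include a box for "total AKT unchanged," but this exposure can lower AKT itself. That box might fail our best-inhibited preparations. I can't demand a decrease either, since some cells keep their AKT.

What I need is evidence that signaling below AKT has dropped. The sheet will say yes when actin is even and both pS6 and pPRAS40 are reduced, with lower total AKT explicitly allowed. Each band gets divided by actin and then by the same quantity in vehicle. I won't lean on pAKT/total AKT, because half as much AKT would look like twice the phosphorylation.

I still need numbers, so I'll schedule three independent pilots with duplicate vehicle wells and a viability check. They will also tell me where pAKT goes. Upward is likeliest with capivasertib, though this drug class can send it down. I'll choose limits that pass the treated pilots and fail vehicle against vehicle, then freeze them before anyone measures adhesion.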